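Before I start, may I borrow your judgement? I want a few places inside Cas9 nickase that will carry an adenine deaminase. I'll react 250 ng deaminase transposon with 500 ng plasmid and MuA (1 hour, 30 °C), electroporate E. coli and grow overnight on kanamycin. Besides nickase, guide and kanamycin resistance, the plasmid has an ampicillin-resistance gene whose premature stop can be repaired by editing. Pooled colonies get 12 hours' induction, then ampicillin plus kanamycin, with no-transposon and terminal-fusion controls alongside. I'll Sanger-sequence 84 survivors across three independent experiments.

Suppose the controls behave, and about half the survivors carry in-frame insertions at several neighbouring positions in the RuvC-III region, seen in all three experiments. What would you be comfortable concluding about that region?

Let's imagine we pick one of these sites, rebuild the editor and find it dead. What would our controls have missed? Resistance records that a plasmid was repaired, so an inactive construct could survive by sharing a cell with an active one. But passengers should have scattered insertions, with only about one in six in the right orientation and frame. They could explain an odd clone, but hardly forty in-frame insertions clustered across three experiments.

Could we instead have been fooled by MuA? It has sequence preferences, these would recur in independent reactions, and neither control reveals the starting library. That could well inflate this region's share. However, a hotspot only supplies candidates, which must still edit to survive. For bias to create a false hit, selection would have to be badly leaky, and both the controls and the reading frames argue against that. It matters for ranking regions, whereas we only need a few working sites.

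So we can comfortably conclude that this stretch of RuvC-III tolerates the deaminase at several positions while supporting editing of this target in E. coli. We needn't claim that it is the best region, or that unrecovered ones are intolerant. Let's take a few recurring insertions forward and measure their editing in fresh reporter plasmid.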